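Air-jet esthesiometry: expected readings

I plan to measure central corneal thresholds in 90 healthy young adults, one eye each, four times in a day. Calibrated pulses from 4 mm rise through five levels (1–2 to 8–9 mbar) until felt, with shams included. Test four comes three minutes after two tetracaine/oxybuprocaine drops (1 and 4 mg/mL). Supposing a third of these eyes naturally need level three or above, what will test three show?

Test three comes before the anaesthetic, so it measures an untreated cornea that has already been through two short series of air pulses. It should reproduce the natural thresholds unless those earlier tests leave a lasting effect.

Could repeated pulses from only 4 mm injure the epithelium and change its sensitivity? The strongest setting, 9 mbar, is 0.9 kPa, or about 7 mmHg. That is below normal intraocular pressure and well below the puff of a routine non-contact tonometer, which flattens the central cornea and is ordinarily repeated without harm. Each run also stops at the first level felt, so most eyes will receive only a few of the weakest pulses, and shams add no exposure. Injury would require much greater force or sustained airflow that dried the surface. Brief pulses cause only slight cooling and tear film disturbance, which blinking quickly restores, and any short-lived nerve adaptation should fade between sessions. There is no realistic reason to expect cumulative damage to move the readings.

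Some ordinary variation will remain. A person whose threshold lies near the boundary between levels two and three may fall on either side on a given run, depending on attention and blink timing. These changes should go in both directions and leave the overall proportion about the same. The tetracaine and oxybuprocaine will raise thresholds sharply, probably beyond the top setting in many eyes, but that applies only to test four.

Test three should therefore show about a third of the eyes, roughly 30 of the 90, needing level three or above, with the other 60 or so responding at level one or two. The distribution should closely resemble tests one and two, with most individuals at the same level as before or one step away.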